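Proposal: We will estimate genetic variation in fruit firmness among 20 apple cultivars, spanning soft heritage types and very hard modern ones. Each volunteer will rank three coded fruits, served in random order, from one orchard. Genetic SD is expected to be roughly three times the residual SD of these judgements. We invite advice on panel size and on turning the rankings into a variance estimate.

Review: Prejudice in favour of familiar names is dealt with by the coding. My concern is a scale that loses resolution towards both ends. If poorly resolved values are then discounted, the observations that contribute most to a variance count least in estimating it.

Here the hardest apple will almost never lose, and the softest almost never win. Without upsets, neither can be placed at a definite distance from the others. The conventional analysis, Thurstonian means followed by inverse-variance-weighted REML, would give them negligible weight, so I suspect that a modest panel would undersell the collection's diversity.

In simulated crop rankings, this underestimation becomes important when genetic SD is around twice residual SD or more. About 30 replicates per entry generally serve below that point, while over 100 may be required beyond it. Those figures need checking for a tasting panel. The applicants should simulate 30, 100 and 200 rankings per cultivar at ratios of three and four, run both stages, and budget for a panel that recovers the true SD with few failed fits. Cultivars that always come first or last must stay in, since removing them also narrows the spread. If no affordable panel passes, the aim should become a firmness order.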